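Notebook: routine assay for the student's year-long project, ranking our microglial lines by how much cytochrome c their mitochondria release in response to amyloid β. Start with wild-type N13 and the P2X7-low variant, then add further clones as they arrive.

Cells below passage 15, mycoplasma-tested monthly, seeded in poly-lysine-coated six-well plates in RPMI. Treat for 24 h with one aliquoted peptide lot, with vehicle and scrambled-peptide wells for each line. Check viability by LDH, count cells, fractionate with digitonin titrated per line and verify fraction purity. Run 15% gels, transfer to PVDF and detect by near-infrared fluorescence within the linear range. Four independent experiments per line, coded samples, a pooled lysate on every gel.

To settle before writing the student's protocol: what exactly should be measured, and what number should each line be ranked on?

The right number depends on where cytochrome c ends up during those 24 hours. A microglial cell meets the peptide, may release ATP and activate P2X7, and may then permeabilise its mitochondria. Cytochrome c enters the cytosol, but it need not stay there. Over the following hours the cell can round up, detach and lose plasma membrane integrity, letting this small, soluble protein escape. Aspirating and washing would then discard the contribution of the strongest responders.

A sensitive line could therefore show less cytosolic cytochrome c than a resistant one. Because P2X7 influences membrane permeability and cell death, that loss could track the very difference you are studying. LDH would flag the leakage, but would not recover the missing protein, and normalising to surviving cells would not either.

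Other worries carry less weight. Digitonin could itself release cytochrome c, but titration per line and purity checks address that. Vehicle wells, scrambled peptide and the pooled lysate cover background release and gel variation. Lines may differ in mitochondrial content, which argues for a fraction of each well's total instead of raw band intensity. Degradation after release remains possible, and would appear as a shortfall in that total.

I would measure cytochrome c in three compartments from each well: cleared medium, cytosol and the mitochondrial pellet, returning floating cells to the adherent cells before fractionation. Concentrate the medium and correct every signal for the proportion loaded. Rank on medium plus cytosol divided by the sum of all three, minus the same fraction in that line's vehicle wells, with scrambled peptide as the specificity check. As one precaution, pilot recovery in the first two lines by spiking cytochrome c into medium for the incubation and comparing summed totals with unfractionated wells, medium included. Poor recovery would make the ranking provisional. I am fairly confident that cytosol alone risks misranking the lines, though less sure how large the loss will be at your dose.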